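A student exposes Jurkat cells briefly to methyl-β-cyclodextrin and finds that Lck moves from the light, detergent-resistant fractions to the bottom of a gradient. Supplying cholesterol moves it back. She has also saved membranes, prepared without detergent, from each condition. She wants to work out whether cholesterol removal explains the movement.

Flotation depends on several lipids, and cyclodextrin can extract several. Hence mild treatment can displace Lck as phosphatidylcholine and sphingolipid shares shrink, with bulk cholesterol apparently steady. Extra cholesterol might compensate, so different losses can produce identical rescues. Assaying cholesterol alone leaves the other losses unknown.

For each class, treated = vehicle × (1 − loss), giving loss = 1 − treated/vehicle. Therefore measure all three per milligram of membrane protein, including after add-back. An isolated cholesterol drop, reversed along with displacement, supports her explanation. Reported extraction patterns conflict, so test the saved membranes.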